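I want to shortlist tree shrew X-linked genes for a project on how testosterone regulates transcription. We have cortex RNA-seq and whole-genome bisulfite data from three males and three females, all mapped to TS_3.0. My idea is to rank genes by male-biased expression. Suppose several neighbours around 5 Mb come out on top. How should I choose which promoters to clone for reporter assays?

First establish that females possess those genes. In TS_3.0, roughly 4.54–6.14 Mb of the X yields DNA reads only in males, most likely because Y sequence was assembled there. Expressed Y genes would top your ranking without any hormonal regulation.

Go back to the unfiltered bisulfite alignments, since RNA cannot tell a silent gene from a missing one. Measure depth in windows over every shortlisted gene, counting uncovered positions as zero. Express each animal's depth relative to its autosomes, then take the female-to-male ratio. About two fits X-specific sequence, and about one fits autosomal or pseudoautosomal sequence.

For bisulfite windows, try about 0.3 as the line below which a gene becomes candidate Y, and confirm with male-specific PCR that distinguishes any X counterpart. Some true Y sequence scores higher through mismapping, so clearing the line is no proof of X linkage. Check autosomal comparison genes too, as the first 3.1 Mb of chromosome 26 appears to behave like the X block.

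Strike out genes in misplaced blocks, rerank, and clone promoters from the male-biased genes whose DNA depth supports X linkage.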